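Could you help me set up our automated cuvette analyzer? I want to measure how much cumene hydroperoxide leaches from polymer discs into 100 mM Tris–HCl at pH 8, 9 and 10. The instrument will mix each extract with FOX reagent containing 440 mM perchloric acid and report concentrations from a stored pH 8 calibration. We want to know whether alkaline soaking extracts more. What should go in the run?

Include known samples first. Despite the excess acid, pH 10 Tris gives roughly double the FOX signal of pH 8 Tris, so your stored calibration would make equal leaching look unequal.

Freshly prepare one cumene hydroperoxide concentration in all three buffers, in triplicate, well above background and within the linear range. Run them with one reagent batch and subtract their respective blanks. Wherever the response differs from pH 8 beyond acceptable error, try a separate curve made in that extraction buffer batch. Convert each extract with its matching curve before comparing leaching.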